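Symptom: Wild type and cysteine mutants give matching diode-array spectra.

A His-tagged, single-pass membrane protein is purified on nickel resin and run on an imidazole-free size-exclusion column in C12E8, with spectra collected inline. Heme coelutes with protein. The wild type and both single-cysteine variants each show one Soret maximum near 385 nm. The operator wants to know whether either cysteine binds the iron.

Possible cause: The detergent may already have removed one wild-type ligand, masking the mutations. Coelution cannot exclude this, because heme can remain bound.

Action: Divide new membranes between C12E8 and fresh Triton X-100, using 1% Triton to solubilize and 0.1% in later buffers. Triton obscures 280 nm, so monitor the Soret region and assay protein separately. If bands near 370 and 450 nm appear, suggesting two thiolates, rerun all variants in that detergent and report both conditions.

Limit: This effect is sparsely documented, and Triton will not necessarily suit every protein.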